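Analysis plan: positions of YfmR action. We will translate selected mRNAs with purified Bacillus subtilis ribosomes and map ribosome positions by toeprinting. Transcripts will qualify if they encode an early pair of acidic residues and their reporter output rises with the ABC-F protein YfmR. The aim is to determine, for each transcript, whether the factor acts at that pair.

Site calls will use an ATPase-deficient YfmR lane as well as buffer and active protein, each on native and neutralised templates. The reason comes from purified E. coli reactions, where a motif that responds to the related factor EttA can give no toeprint with or without active EttA, yet appear with its ATPase-deficient EQ2 mutant. Whether YfmR behaves similarly is something this design must test.

We will change both catalytic glutamates of YfmR to glutamine and start both proteins at 5 µM, borrowing the EttA dose. Neutralised templates will encode Asn or Gln at both acidic positions. Because EttA-EQ2 also traps initiating ribosomes, a thiostrepton reaction will identify the start-codon band, which will be excluded from scoring. E. coli ribosomes with aceB and EttA-EQ2 will serve as a check on our technique.

A band at or beside the pair will count as a motif site, in any treatment, only if neutralisation abolishes it. Responsive transcripts without such a band will be classed as unmapped and retained for follow-up.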